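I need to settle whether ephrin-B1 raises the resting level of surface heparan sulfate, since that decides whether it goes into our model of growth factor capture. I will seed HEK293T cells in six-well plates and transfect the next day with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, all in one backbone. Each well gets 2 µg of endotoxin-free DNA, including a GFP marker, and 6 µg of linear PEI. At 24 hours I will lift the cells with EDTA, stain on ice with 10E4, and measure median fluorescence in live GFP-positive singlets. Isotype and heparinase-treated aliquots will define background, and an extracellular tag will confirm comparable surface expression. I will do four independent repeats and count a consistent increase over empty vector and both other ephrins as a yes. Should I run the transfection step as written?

My claim would be about heparan sulfate on an undisturbed cell, so I need the cells to reach the stain with that surface intact. EDTA spares the proteoglycan cores that trypsin would cut, ice limits internalisation, and heparinase shows which signal is specific. The shared backbone and extracellular tag make unequal expression an unlikely explanation for any difference.

The delivery is harder to dismiss. PEI is a dense polycation, and its complexes enter cells largely by binding heparan sulfate proteoglycans and being taken up with them. That is harmless when the aim is simply to make a protein, but here the reagent engages the very molecule I am measuring. At three to one by mass there is also free PEI, which can coat the chains and may obstruct 10E4. At 24 hours I cannot assume that it has cleared or that the surface has been replenished, and gating on GFP probably selects the cells that took up most.

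Would the controls cancel this? They would if PEI had the same effect in every well. But if ephrin-B1 alters proteoglycan uptake or recycling, its cells could recover faster and stain brighter without having any higher resting level. The other ephrins need not share that behaviour, and four repeats would faithfully reproduce it. Masking could equally flatten a real increase. Neither isotype nor heparinase reveals epitope that has been hidden or removed, so either answer could put the wrong term in my model.

I do not know how large the distortion would be, but the mechanism is too direct to ignore. Cationic lipids also bind these chains, and merely waiting longer would leave clearance uncertain. I will therefore replace PEI with electroporation of the same plasmids and stain at 48 hours, once the cells have recovered. I will include untouched cells to check that the empty-vector population stains at the normal level. If it does, I will accept a consistent increase over the vector and both other ephrins as a yes.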